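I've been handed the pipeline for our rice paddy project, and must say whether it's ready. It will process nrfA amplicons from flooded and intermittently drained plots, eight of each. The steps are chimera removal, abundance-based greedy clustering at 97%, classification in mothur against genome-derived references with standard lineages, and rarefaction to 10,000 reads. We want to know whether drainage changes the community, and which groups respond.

The classification step assumes that things which look alike are filed under the same name. What if they aren't? Where a gene's ancestry departs from that of its carriers, one label covers very different sequences, and similar sequences fall under many labels. Bootstrap support probably gets spread too thinly for any label to pass.

That describes nrfA, with at least eighteen clades, some crossing phyla. I could find OTUs that respond to drainage and be able to call them only Bacteria. Even a named genus might combine one clade that rises with another that falls. Greedy clustering could blur things further by drawing distinct sequences into large OTUs, so I would lean towards underreporting the response.

It isn't ready, then. I'll assign every reference copy to a clade by its position on a protein tree, never by its organism's name. I'll add environmental clones that fall within clades, padding their missing ranks. Then every rank gets the prefix: `CladeX_Bacteria;CladeX_Phylum;` and onward to genus. I'll begin at a bootstrap cutoff of 50 and adjust it using held-out references, since more names needn't mean correct names. Finally, I'll switch to OptiClust at 97%, test the full table across ten rarefactions, and report each responding OTU by clade and deepest supported taxon.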